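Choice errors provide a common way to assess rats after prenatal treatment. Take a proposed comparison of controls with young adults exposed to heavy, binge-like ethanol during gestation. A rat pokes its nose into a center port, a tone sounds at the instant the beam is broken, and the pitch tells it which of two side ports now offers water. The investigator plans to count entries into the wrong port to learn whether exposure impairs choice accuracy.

The tone begins as soon as the nose arrives, so this task has no waiting period. That detail determines whether side-port entries are an adequate record of the behavior under study.

When rats must hold for a delayed cue, and leaving merely pauses the timer, entries can miss an effect of heavy prenatal ethanol exposure. Exposed animals more often back out and return before the cue, especially on long holds, without a clear increase in early visits to the reward ports. Such designs call for scoring these hold breaks as an additional main outcome.

Here there is no interval in which a hold break could occur. Every departure from the center follows the tone, and the first side port entered records the choice that the investigator wants to assess.

For each rat, divide wrong first choices by trials on which a choice was made, leaving out any correction trials. Compare exposure groups with sex and litter included in the model. The investigator should proceed with wrong-port entries as the main outcome.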